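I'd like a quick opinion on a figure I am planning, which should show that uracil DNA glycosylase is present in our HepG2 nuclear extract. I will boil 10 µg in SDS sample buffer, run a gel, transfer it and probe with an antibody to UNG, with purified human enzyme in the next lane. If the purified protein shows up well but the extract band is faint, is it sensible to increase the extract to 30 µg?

Most people would load more, and here they would be right. Extra HepG2 extract is counterproductive when you measure uracil excision on immobilized DNA without competitor. There the extract blocks the reaction while purified standards work, and you need 1 µg/ml herring sperm DNA throughout. Your antibody, however, detects denatured protein, so the enzyme never has to act on DNA. More extract puts more target on the membrane. If the band is faint, load 30 µg, confirm even transfer with a total protein stain, and use an unsaturated exposure.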